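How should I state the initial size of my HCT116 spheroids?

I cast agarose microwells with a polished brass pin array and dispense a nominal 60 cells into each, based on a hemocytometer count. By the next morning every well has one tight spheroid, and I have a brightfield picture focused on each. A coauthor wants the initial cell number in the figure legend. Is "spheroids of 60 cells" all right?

For now, write "60 cells seeded per well; incorporation was not measured." Until you have seen that the walls are clear, what you put in is only an upper bound.

Pulling out the pins can tear the agarose. Cells do not adhere to the gel, but they can lodge in the torn surface, even if the mold was polished or coated. A tenth to a half may be caught, and most of those stay put for days. The rest still form a tight spheroid, so your pictures would look fine either way.

To get the real number:

1. Keep the suspension stirred and count the cells in about ten test dispenses. The mean is your delivered count.
2. Choose a starting time, and then image several wells from every casting batch, stepping the focus from rim to bottom. This matters most, because stranded cells lie above the plane you photographed. Fluorescently labeled cells in spare wells are easier to count.
3. Subtract the cells outside the aggregate from the delivered count to get the starting number. Divide that by the delivered count to get the collected fraction.
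4. Cross-check by counting nuclei in a few young aggregates, before much division.
5. Report seeded and measured numbers separately, with the standard deviation, number of wells and time.

Don't apply my rough range as a correction. It rests on thin evidence, and if your walls are clear, the delivered count will do.

If losses are large or erratic, try shaping the wells with air. Put 100 µL of 1.5% agarose at 40 °C in each well of a 96-well plate. Center a flat-tipped needle with a 260 µm bore 3 mm above the liquid, and blow filtered 25 °C air at about 10 L/min for 30 seconds. Adjust flow and distance together, since a weak, distant jet makes no proper cavity and a strong, close one makes the liquid oscillate. Then image the settling. Cells should reach the bottom within minutes, and stragglers suggest surface defects.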